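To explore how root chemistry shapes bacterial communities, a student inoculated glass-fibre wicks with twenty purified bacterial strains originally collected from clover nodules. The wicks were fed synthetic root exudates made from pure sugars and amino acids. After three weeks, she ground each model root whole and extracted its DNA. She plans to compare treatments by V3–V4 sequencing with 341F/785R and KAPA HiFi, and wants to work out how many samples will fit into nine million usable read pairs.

Each template contributes reads according to its abundance and how well it amplifies. Let B, C and M be the amplified contributions of bacteria, chloroplasts and mitochondria. The bacterial fraction is then f = B / (B + C + M).

In plant tissue, C can dominate. A reverse primer mismatching chloroplast at its 3′ end shrinks C by hindering extension. Proofreading can excise that base and restore C, so the design requires Taq or a phosphorothioate bond between the last two bases. Findings differ between labs, so anyone using it should measure f in a pilot.

These roots, however, consist of glass, pure chemicals and cultured bacteria. Both C and M are zero, making f essentially 1. She should keep her standard primers and KAPA HiFi.

A run of R pairs supplies R × f bacterial pairs. Each sample needs depth D multiplied by a pooling margin s, giving N = R × f / (D × s). Choosing D = 30,000 and s = 1.5 allows 200 libraries, including controls.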